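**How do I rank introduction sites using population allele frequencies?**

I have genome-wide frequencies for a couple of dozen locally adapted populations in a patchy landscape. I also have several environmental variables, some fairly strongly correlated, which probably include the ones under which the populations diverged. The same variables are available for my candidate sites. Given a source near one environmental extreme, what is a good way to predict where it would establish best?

A quick genomic offset from one all-variable model can make suitable sites look poor, even ranking them worse than Euclidean environmental distance would. With so few populations, coefficients for correlated predictors are too noisy.

Instead, run LEA's `lfmm2` once per standardized variable with `effect.sizes=TRUE`, and `cbind` the coefficients into B. For scaled source-to-site differences d, calculate `mean((B %*% d)^2)`. Smaller values predict better establishment. Shared effects get counted repeatedly, but the steadier estimates can more than compensate. Real-data validation is lacking, so check how rankings move when each population is removed.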